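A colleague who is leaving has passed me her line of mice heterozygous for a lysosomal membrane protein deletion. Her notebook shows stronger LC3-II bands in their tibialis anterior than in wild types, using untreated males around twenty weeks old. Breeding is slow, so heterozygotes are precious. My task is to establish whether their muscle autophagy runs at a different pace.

An LC3-II band shows a pool that is being filled and drained at once. Her stronger bands could come from either side, so I have to restrict the drain and measure what collects.

Colchicine ordinarily does this in mice that are eating freely, although certain laboratories get no buildup. I will therefore spend wild types first, giving fed animals vehicle or 0.4 mg/kg intraperitoneally, repeating a day later, and dissecting a day after that.

If LC3-II plainly increases, I can size a fed-only experiment from the pilot's variability. Both genotypes will receive both treatments and share blots. Flux will be the loading-normalized colchicine average less the vehicle average, with the genotype-by-treatment interaction as my test.

If nothing collects, using the heterozygotes that way could produce a false impression of equality. Going up to 0.6 mg/kg could kill them. I would record basal flux as undetermined and request permission for extra arms without food during dosing, keeping water available and piloting a minimal, carefully monitored fast. Any difference there would describe stimulated autophagy alone.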